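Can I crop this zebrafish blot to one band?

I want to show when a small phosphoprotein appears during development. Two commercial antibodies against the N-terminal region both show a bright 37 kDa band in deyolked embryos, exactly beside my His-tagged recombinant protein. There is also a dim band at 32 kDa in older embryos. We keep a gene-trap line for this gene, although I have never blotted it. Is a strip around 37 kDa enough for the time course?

That crop might remove your protein. Two N-terminal antibodies may have overlapping immunogens and therefore the same cross-reaction. Brightness does not settle it, since a plentiful unrelated protein can outshine a scarce target. Nor does the standard, because a His tag can retard migration beyond what its added mass suggests.

Test 32 and 37 kDa each on its own merits. Use mRNA data to pick a stage rich in the transcript, then load equal amounts of wild-type and homozygous mutant lysate. Check the mutants for full-length transcript first, as gene traps can leak, and an unchanged band in a leaky line tells you little. Probe with both existing antibodies and one against a separate region, such as the C-terminus.

For position, include cells transfected with untagged cDNA, tagged cDNA and empty vector, detected with an antibody to the protein.

Follow the band that is depleted in verified mutants, is recognized through both regions and fits the untagged reference. Being lower does not make the dim band genuine, so it has to pass the same checks.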